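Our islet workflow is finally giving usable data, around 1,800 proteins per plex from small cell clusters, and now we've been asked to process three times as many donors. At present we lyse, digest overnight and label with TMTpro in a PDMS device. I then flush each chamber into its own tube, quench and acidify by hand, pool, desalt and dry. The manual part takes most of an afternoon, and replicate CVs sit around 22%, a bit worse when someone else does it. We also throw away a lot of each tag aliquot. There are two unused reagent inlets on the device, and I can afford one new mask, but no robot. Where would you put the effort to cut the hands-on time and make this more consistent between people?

Move quenching, acidification and pooling onto the chip, since those transfers take the afternoon and probably cause the operator differences.

1. Use one spare inlet for 200 mM Tris, pH 8 (about 50 mM final, one hour, shaking) and the other for 10% formic acid (equal volume). Avoid hydroxylamine here, since with formic acid it can bubble and darken PDMS channels. Quench before pooling to prevent cross-labeling. Try this on your current device first, checking that peptide added after quenching stays unlabeled.
2. Spend the mask on equal-resistance paths to one outlet, room for 2.7 times the labeling volume, and more chambers.
3. Collect onto one StageTip, below pH 3 and 3% acetonitrile. With an Evosep, Evotips also eliminate drying.
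4. Split tags into single-run portions in anhydrous acetonitrile, dry, and store desiccated at −80 °C.

Randomize donors across plexes with a shared reference channel. Have two people validate using one lysate. If CVs stay near 22%, check reagent metering and reporter signal.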